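An algal physiologist would naturally assume that cells with a healthy dark-adapted fluorescence ratio are photosynthesising. After long darkness, however, the ratio can persist when electron transport is undetectable. It reports what the remaining machinery might do, without making it run under light.

A virologist might similarly take normal binding on ice to mean that an inhibitor spares cytomegalovirus attachment. Yet fewer particles may stay on cells at body temperature, possibly because the cold assay sees only loose initial tethering. Both workers let an easy test answer for a harder one.

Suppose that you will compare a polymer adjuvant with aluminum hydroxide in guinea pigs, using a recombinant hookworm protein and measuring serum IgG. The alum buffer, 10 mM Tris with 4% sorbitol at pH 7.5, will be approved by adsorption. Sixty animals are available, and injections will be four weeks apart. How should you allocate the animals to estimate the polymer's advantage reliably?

Before counting replicates, notice that the control qualifies on a preliminary property, which can look excellent while a more demanding function fails.

| Case | Easy test | Actual requirement |
|---|---|---|
| Algae | Fluorescence ratio | Electron transport |
| Virus | Binding on ice | Retention when warm |
| Alum | Adsorption | Antibody response |

If the alum is weaker than its adsorption suggests, thirty animals per adjuvant will merely give a precise overestimate of the polymer's advantage.

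These cases share no mechanism, and the variable to suspect comes from vaccine work. Influenza stem protein on alum immunizes mice poorly in low salt, and much better with 140 mM NaCl, despite similar binding. Your buffer is also low in salt, although the effect on this antigen is untested.

Reserve animals for a pilot, therefore. Prepare alum with and without 140 mM NaCl, and recheck adsorption and epitopes. Compare three antigen doses covering a hundredfold range at constant aluminum, alongside antigen alone. Pick the buffer by IgG, and use the pilot's variability to size the final comparison against that benchmark.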